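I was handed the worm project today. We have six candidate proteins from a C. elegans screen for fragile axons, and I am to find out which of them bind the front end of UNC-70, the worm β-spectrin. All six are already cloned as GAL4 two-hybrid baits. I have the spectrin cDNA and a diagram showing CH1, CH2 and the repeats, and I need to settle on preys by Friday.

A two-hybrid signal depends on whether a binding site is available, so a prey can contain the entire site and still look negative. If I follow the diagram, anything inhibitory within CH2 travels with that domain, and I could wrongly discard several candidates at once. Mammalian β-spectrins have just such an element in the first CH2 helix. Binding can stay faint without CH1, yet become strong when that helix goes too.

So I will mark the helices on an alignment and build my key prey from just past that helix to the end of repeat 1. I also need its twin with the helix put back. Any of the six might prefer CH1, so the complete region gets my third slot.

Each pairing goes onto a 0–200 mM 3-aminotriazole series, with 1, 2, 5 and 10 mM at the low end. I cannot assume that mammalian behaviour or LexA thresholds carry over, so the twins are my test. Before believing a negative, I will check expression. Before believing a positive, I will try bait point mutants and a paralogue cut at the same place.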